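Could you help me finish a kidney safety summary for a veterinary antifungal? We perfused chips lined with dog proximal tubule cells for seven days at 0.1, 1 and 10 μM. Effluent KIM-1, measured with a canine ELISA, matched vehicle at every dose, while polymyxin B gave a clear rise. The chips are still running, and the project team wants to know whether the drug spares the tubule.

A summary saying "no injury" could clear a drug that is killing cells. KIM-1 must be expressed and shed, and your control shows only that polymyxin-type damage triggers this. In human chips, the marker can stay flat at ten times a concentration that causes cell death. The evidence is thin and may not transfer to dogs, so examine your own tubules.

1. Stain every group, including both controls. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C.
2. Count at least three random regions per tubule. Calculate percent viability as 100 × (nuclei − dead cells) / nuclei, with chips as replicates.
3. Measure the antifungal and its metabolites by LC–MS/MS in inlet medium, effluent and lysates. Estimate device losses with a cell-free chip.

Increased death means KIM-1 missed an injury. Write "no detectable injury" only if direct measures are negative and exposure is confirmed, preferably in cells from several dogs. Until then, injury is undetermined.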